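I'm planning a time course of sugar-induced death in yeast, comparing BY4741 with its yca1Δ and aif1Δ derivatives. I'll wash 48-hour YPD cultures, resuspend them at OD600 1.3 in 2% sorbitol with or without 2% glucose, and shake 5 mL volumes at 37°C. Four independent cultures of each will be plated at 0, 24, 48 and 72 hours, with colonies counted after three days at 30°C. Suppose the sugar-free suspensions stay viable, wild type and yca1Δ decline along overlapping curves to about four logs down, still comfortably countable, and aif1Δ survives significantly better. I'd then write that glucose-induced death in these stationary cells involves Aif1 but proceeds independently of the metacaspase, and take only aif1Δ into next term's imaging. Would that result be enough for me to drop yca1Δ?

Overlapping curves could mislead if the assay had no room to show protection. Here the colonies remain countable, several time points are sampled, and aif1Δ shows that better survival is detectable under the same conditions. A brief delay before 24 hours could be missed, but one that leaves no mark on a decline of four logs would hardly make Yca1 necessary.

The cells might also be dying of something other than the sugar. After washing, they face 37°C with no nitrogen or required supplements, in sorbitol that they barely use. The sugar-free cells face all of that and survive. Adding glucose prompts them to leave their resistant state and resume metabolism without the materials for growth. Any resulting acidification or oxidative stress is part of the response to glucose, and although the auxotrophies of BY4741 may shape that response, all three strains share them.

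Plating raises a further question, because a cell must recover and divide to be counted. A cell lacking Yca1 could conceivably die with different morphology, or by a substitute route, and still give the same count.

Would such a substitute be available whenever glucose kills, or only when the stimulus is very strong? In the first case Yca1 is dispensable. In the second it could carry most of the death at a lower dose, and the proposed sentence would be wrong. Both predict overlapping curves at 2%, and both allow aif1Δ to protect, so more cultures or time points cannot choose between them. That takes another concentration.

Logic does not favour either outcome, and the evidence that the dose matters is experimental and still limited. About 10 mM glucose kills stationary wild type as thoroughly as 2%, which is eleven times as much, but at the lower dose yca1Δ can survive hundreds of times better than its parent. A bypass in excess sugar remains a suspected explanation, and the pattern may not extend beyond this background.

So keep yca1Δ for now. Repeat the time course with all three strains in 0, 10 and 110 mM glucose, retaining the sorbitol and four cultures each, and confirm that 10 mM still takes wild type down about four logs. Choose the imaging strains from that comparison, and do not write that death is independent of the metacaspase on the strength of 2% alone.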